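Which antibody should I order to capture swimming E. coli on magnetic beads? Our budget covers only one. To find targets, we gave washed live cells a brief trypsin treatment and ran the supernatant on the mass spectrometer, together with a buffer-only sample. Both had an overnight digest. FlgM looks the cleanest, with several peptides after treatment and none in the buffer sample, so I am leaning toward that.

**Best answer:** Don't choose FlgM on that basis. It is soluble and exported, so your beads may have nothing attached to grab. Secreted proteins need not appear equally in both tubes, because trypsin can change their release or recovery. An overnight digest of the control does not correct that.

First divide your hits into anchored, secreted and cytoplasmic proteins. Mark FlgM as showing protease-dependent recovery, and choose from the anchored group. This behavior is inferred for E. coli from limited Salmonella evidence, so confirm that your chosen antibody binds intact, untreated cells.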